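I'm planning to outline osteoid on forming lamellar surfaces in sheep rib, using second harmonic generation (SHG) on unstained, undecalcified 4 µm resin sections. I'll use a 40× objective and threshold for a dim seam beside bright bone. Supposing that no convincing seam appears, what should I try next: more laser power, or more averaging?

Your threshold names tissues by an assumed order of brightness. Wherever a signal reflects organization and surroundings as well as abundance, that order can be wrong, and collecting more photons only sharpens the wrong assignment. Here you could be putting deep osteoid in the bone class, then concluding that the seam is thin or missing.

On the limited evidence available, expect deep osteoid to be the brighter tissue, although it has far fewer fibrils. Mineral possibly attenuates the signal from mature bone. So set the gain to keep the surface unsaturated, and look for a bright band roughly 8 µm wide. Next, map calcium and phosphorus on that same section, because even the next slice will differ too much. Overlay the images using osteocyte lacunae, and provisionally outline deep osteoid as the bordering strip that gives SHG but holds little or no mineral.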